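A DNA lesion that survives excess APE1, a repair enzyme, is easily declared uncuttable. Yet peptide-bearing lesions that resist it in standard buffer are slowly cut with less magnesium and slight acidity, for unknown reasons.

Similarly, a mutant bacterium may seem to have lost the antibiotic protection that indole provides, yet regain it at another dose, possibly because stress and defence are balanced differently. Both verdicts mistake an unsuitable setting for inability.

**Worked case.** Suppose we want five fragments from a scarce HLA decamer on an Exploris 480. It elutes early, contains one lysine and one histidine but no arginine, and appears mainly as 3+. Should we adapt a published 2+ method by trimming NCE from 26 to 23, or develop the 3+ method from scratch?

Here too, a setting is inherited from a different candidate, and may hide good performance. The 3+ ion corresponds to the lesion or mutant, and energy to buffer or dose. Adapting risks missing a peptide that is present.

Start from scratch. The direction is a fact about peptides: when charge exceeds the Arg, Lys and His count, the optimum can fall to the mid-teens. That can be ten units below the 2+ optimum, though evidence for this gap is thin. Make no upward allowance for needing five fragments, as all five can be abundant there. Infuse synthetic peptide, test NCE 4 to 42 in steps of 2, and keep the energy at which the fifth strongest fragment is most intense.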